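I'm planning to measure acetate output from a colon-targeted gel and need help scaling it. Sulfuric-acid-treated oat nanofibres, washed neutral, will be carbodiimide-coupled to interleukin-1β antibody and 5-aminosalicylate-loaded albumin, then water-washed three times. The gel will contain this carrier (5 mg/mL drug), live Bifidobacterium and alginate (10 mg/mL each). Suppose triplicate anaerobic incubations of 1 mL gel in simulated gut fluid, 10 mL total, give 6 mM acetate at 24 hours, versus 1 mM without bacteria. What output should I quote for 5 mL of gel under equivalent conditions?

The quantity to scale is the amount of acetate above the bacteria-free background. Your difference is 5 mM in 10 mL, which is 50 µmol from 1 mL of gel. The subtraction covers acetate released chemically from the fibres or carried in with the other materials.

One possible concern is that the carrier inhibits the bacteria packed beside it. Your drug loading corresponds to about 33 mM 5-aminosalicylate within the gel, or 3.3 mM if it all dispersed, although the free concentration should be lower while it remains on the carrier. Neutralisation and washing should also leave little acid or carbodiimide. More decisively, any inhibition is already included in your measured 6 mM. It could mean that a drug-free gel would produce more, but it doesn't alter the scaling of this formulation, because the ratio of drug to bacteria stays the same.

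The other concern is whether the larger incubation really is equivalent. Putting 5 mL of gel into the same 10 mL total would increase the acid load per volume fivefold and could slow fermentation, while a single thicker piece would lengthen diffusion paths. Neither applies if you keep the bead size or gel thickness the same and scale the fluid in proportion, to 50 mL total.

I would quote about 250 µmol of net bacteria-dependent acetate per 5 mL of gel over 24 hours, equivalent to roughly 15 mg as acetic acid. In 50 mL, you would still measure about 6 mM, or 300 µmol altogether, of which 50 µmol is background. Describe it as an in vitro output scaled from the 1 mL incubations.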